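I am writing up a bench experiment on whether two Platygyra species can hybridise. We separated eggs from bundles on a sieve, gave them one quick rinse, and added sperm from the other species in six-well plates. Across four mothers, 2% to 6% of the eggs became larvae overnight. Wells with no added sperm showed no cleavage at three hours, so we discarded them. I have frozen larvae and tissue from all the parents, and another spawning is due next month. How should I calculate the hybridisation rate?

Subtracting the blank wells would label every larva a hybrid, when you may have none. A quick rinse can leave the mother's sperm on her eggs, and Platygyra can self. The barrier appears to weaken as gametes age, so selfing could have begun in your crosses after the controls were thrown away. The answer has to come from the larvae's genotypes.

1. Type the parents and larvae from every cross at several hundred filtered SNPs. Keep families separate, since mothers may differ in self-compatibility.

2. Assign fathers with selfing enabled and the egg donor on the candidate list. This matters most, as the software cannot choose a parent you have left out. Allow for typing error and unsampled fathers, compare COLONY with CERVUS, and validate them on crosses of known parentage.

3. Inspect the calls. A hybrid carries alleles from the sperm donor that its mother lacks. A selfed larva has only her alleles and remains heterozygous at roughly half her heterozygous loci, whereas a mitotic clone retains almost all. Meiotic parthenogenesis triggered by sperm is hard to distinguish from selfing, but neither yields hybrids.

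4. Multiply each cross's larval yield by the hybrid fraction of its genotyped larvae. If you find no hybrids among n, give about 3/n as that fraction's 95% upper limit, noting that four mothers make this optimistic.

5. Next month, give each mother a sealed control with her own sperm, plus thoroughly washed, sperm-free eggs to test for parthenogenesis. Record cleavage stages at three and six hours. First division takes one to two hours, so two-cell embryos at six were fertilised late. The delay rests on little evidence, and this will test it in your colonies. Isolate embryos by the four-cell stage, before they fragment easily, and rear them for about 36 hours for genotyping.

If you submit without genotypes, present your percentages as upper bounds that could consist wholly of selfing.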